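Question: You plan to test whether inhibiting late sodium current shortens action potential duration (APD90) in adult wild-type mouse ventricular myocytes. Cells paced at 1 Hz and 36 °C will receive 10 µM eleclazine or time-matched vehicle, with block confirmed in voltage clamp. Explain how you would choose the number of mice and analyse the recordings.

Model answer: Drift during recording is the obvious worry, but the vehicle group accounts for it.

The calculation also assumes that a blocker moves a composite response in the direction its target implies. A strong opposing action elsewhere would defeat that assumption, however many animals were used. Thus 30 µM ranolazine prolongs mouse APD90 despite inhibiting late current, presumably through other currents.

This plan, however, uses the more selective eleclazine, at a dose, temperature and rate at which it shortens APD90 even in wild-type cells.

I would therefore plan for shortening in the ordinary way, taking effect size and variability from a pilot. I would calculate each cell's percentage change from baseline, average by treatment within each mouse, and use enough mice to power the paired comparison with vehicle.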